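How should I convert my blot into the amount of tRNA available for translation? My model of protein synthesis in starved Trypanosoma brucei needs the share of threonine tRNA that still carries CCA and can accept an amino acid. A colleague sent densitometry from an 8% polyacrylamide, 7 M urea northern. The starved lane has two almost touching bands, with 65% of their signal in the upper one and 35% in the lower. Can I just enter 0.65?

Your input is more likely to be 0.35. On this gel, the tailless threonine tRNA of starved T. brucei sits above the intact molecule, even though it is three nucleotides shorter. Taking the upper band as complete would nearly double your usable pool.

Ask your colleague to treat an aliquot with CCA-adding enzyme, ATP and CTP, alongside an untreated control. The upper band should merge downward into the mature one. If it does, and tail sequencing and a refeeding series support that assignment, enter intact / (intact + trimmed), which here is lower / (lower + upper).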